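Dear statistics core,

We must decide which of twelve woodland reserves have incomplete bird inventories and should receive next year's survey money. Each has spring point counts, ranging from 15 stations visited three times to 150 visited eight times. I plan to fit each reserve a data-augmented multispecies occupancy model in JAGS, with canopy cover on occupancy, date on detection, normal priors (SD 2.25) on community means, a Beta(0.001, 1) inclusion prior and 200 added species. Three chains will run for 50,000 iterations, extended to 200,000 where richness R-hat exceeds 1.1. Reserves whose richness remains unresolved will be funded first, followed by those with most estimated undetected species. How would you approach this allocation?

The allocation depends on what unresolved richness means. R-hat measures whether chains agree, whereas inventory completeness concerns how many species were missed. Sparse data can cause both poor mixing and real uncertainty, but the two need not rank reserves in the same order.

In the usual JAGS formulation, each added species has an inclusion indicator and a latent occupancy state at every station. These constrain one another, and switching a species off can require all its stations to be unoccupied at once. That move can become much harder with 150 stations than with 15. A thoroughly surveyed reserve could therefore fail the threshold while its chains disagree over only one or two species. Meanwhile, a poorly surveyed reserve could converge readily on a very broad posterior. Extending to 200,000 iterations may help, but any remaining failures would still partly reflect the sampler.

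The priors are less worrying. An SD of 2.25 is reasonable on the logit scale with standardized covariates, and the inclusion prior approximates a scale prior that discourages inflated richness. Two hundred added species should be ample for woodland birds, and any pressure against that ceiling would be visible in the posterior. Three visits provide information about detection, while the date term allows for seasonal change. Unequal effort should appear as unequal uncertainty, which is relevant to the decision.

There is thus a substantial risk that funding unresolved reserves first would send money to nearly complete inventories, although how often this would happen is uncertain. Make two changes. Treat nonconvergence as a computing problem, refitting affected reserves with the discrete latent states summed out of the likelihood. Then drop the automatic priority and rank all twelve by posterior expected undetected species, with intervals shown alongside.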